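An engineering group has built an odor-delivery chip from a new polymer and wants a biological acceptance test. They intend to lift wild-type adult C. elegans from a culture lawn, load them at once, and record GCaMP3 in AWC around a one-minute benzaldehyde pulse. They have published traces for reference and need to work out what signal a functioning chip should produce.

AWC's calcium rise after a brief odor pulse depends on food deprivation, and can be undetectable in adults fresh from a lawn. The test follows from that fact.

Write the normalized signal as y = (F − F₀)/F₀, where F₀ is the mean over a fixed baseline window. As simple bookkeeping, let y = d × s × R + e. Here d represents successful delivery, s represents feeding state, R is the starved response, and e is background fluctuation.

Assuming that feeding only weakens the response puts s somewhat below one. For freshly fed adults, however, s is approximately zero. The mean of y is then near zero whatever d is, so a perfect chip looks like a blocked one.

To learn about d, first raise s by keeping worms on unseeded plates. In an established chip, test separate groups across 0 to 120 minutes off food, loading included, and select the shortest reliable wait. Use it for at least ten worms in the new chip, with buffer-only switches to estimate e.

Evidence across laboratories is mixed, so use the pilot's zero-minute group to check that s really approaches zero locally.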